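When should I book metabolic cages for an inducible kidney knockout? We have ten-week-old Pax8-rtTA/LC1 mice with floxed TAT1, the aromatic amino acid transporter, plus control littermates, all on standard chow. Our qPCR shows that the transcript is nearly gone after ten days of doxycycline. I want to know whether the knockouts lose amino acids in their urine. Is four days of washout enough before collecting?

Book for about five weeks after starting doxycycline. Tubular cells are long-lived and can keep using existing transporter for weeks after its mRNA disappears. On day 14, a stable protein may be only a third depleted in cortex, where most amino acids are reabsorbed.

Give both genotypes 2 mg/mL doxycycline in 2% sucrose on days 0–10 and 28–30. By day 28, split them between isocaloric 18% and 40% casein diets, since spare capacity can hide a defect on chow. Habituate them to the cages on days 32–34, offering food for 16 hours from lights-off. Collect urine on days 35–36 for a full amino acid panel, then take plasma and kidneys.

Blot cortical and medullary membranes separately, because whole kidney can conceal slower cortical loss. Depletion is 1 − (knockout/control), using normalized signals, and you want about 90% in cortex.

This schedule rests on limited evidence from another transporter, LAT4, and is not a proven minimum. Pilot blots at two, four and five weeks will show whether TAT1 clears sooner.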